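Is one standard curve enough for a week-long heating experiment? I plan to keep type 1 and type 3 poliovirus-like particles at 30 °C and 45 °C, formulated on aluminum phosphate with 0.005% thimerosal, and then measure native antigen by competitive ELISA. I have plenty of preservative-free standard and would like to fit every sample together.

Most people would lock all the fits to that standard's plateaus and slope. But your thimerosal gives even unheated samples a lower maximum and a different slope, and a weaker signal can pass for extra antigen.

First compare dilutions of unheated vaccine and antigen-free placebo, with and without the preservative. A drop with placebo establishes interference. In that event, try an unheated reference of exactly your formulation, accepting that it conceals whatever it has already lost. Calculate percent remaining as 100 × reference EC50/sample EC50, and use those figures only if known samples recover at 80–120%.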